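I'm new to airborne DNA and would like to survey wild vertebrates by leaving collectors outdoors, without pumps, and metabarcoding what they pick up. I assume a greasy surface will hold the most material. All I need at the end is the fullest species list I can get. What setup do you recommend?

Use dry cotton gauze extracted with DNeasy Blood & Tissue. It recovers roughly double the taxa of smaller, differently mounted paraffin gauze with Zymo Quick-DNA, paraffin's best kit. Extracting both with Zymo almost closes that gap, so don't swap kits. The cause, whether paraffin interference or collector area and mounting, is unresolved.

This holds for two-day winter deployments in a Queensland urban wetland, so pilot collectors alongside each other elsewhere. Start with more than twelve cotton collectors if possible, and amplify each extract separately with V12S-U and with Mamm02 plus a human blocker.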